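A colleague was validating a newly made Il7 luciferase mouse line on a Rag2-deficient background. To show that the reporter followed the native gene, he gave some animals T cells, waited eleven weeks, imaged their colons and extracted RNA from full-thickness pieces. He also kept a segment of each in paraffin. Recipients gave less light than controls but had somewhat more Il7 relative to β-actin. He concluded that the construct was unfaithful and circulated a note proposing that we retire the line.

Keep the line for now, because a faithful reporter can behave exactly this way. Light is roughly proportional to producer number multiplied by promoter activity per producer. In lymphopenic mice, unused IL-7 expands the epithelium that makes it. T cells consume the surplus, the epithelium recedes, and the colon dims.

That loss barely registers in qPCR, since epithelium supplies much of the β-actin RNA as well as the Il7. Meanwhile, lower IL-7 receptor signaling appears to release Il7 from repression, which lifts the ratio.

He should cut the paraffin blocks and measure crypt height, producers per crypt and the Ki67-positive fraction. He should then divide the fold change in light by the fold change in producer number. If, hypothetically, light halved while producers fell to a third, activity per cell would be 1.5 times the control value. That estimate is what should agree in direction with qPCR.

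Other groups have had mixed results, so he needs this check in his own animals. He should also look for colitis, because abundant leukocyte RNA can dilute Il7.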